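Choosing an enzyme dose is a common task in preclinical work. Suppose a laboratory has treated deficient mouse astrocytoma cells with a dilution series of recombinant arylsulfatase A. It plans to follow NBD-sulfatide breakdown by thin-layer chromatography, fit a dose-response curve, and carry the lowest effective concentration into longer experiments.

The lowest dose that appears effective depends on assay sensitivity. Sulfatide is anionic and can be delivered like DNA. For each 35 mm dish, dissolve 5 nmol NBD-sulfatide in 1.5 µL methanol, combine with 1.5 µL FuGENE HD, and add to the medium. Albumin delivers only about a quarter to a third as much, although this estimate is thinly supported and deserves a side-by-side check. Load for 6 hours, wash, and chase for 18 hours. Build the curve from products in the chase medium. Most are exported, so analyzing cells alone can make a working dose look ineffective.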